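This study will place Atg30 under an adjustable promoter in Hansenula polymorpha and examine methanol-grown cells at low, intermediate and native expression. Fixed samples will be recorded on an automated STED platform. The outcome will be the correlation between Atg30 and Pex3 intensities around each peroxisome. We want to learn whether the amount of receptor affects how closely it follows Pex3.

A quick dual-STED analysis could mistake better signal for closer colocalisation, because independent noise pulls r towards zero. In this yeast, Atg30 is faint and sparse by STED even with the HaloTag that outlines Pex3 clearly, although its general location shows. We will therefore record silicon rhodamine-labelled Pex3-Halo by STED and Atg30-GFP simultaneously in confocal mode, accepting confocal resolution. Both channels will be sampled along fitted circles, with a twofold wider GFP band, and smoothed by moving average. At every expression level, we will report Pearson's r per peroxisome alongside Atg30 intensity.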